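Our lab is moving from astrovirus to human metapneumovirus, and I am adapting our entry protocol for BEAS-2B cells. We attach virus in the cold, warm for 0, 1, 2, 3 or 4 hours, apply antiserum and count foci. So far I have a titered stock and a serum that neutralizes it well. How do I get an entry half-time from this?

Best answer: Add samples at 5, 10 and 20 minutes, because metapneumovirus can be more than half protected from antiserum within ten. Plot foci with antiserum divided by foci without, check that it starts near zero, and interpolate at 0.5. If your first warmed sample is already higher, repeat with earlier ones.

This half-time belongs to your virus, cells and antibody procedure together. Even uncoating cannot predict it: astrovirus 1 reaches half-maximal genome release in under an hour, yet can need about two hours for half-escape from serum.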